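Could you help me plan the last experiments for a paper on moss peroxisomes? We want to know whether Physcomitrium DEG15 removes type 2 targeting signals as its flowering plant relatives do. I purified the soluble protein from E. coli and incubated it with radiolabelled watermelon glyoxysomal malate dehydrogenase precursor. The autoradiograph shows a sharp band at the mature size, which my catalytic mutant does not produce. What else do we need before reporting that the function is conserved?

You need to see processing of thiolase and glyoxysomal citrate synthase precursors. The malate dehydrogenase junction is so susceptible that unrelated proteases cut it correctly, as does DEG15 acting as a general protease. Your mutant identifies the enzyme responsible but cannot establish its specificity.

1. Translate both additional precursors with radiolabel, and remove aggregates at 50,000 × g for 20 minutes. Keep malate dehydrogenase only as a sign of proteolytic activity.
2. Purify fresh enzyme and check it on a gel. DEG15 can degrade overnight at 4°C, even after size exclusion.
3. Mix 10 µL of enzyme with 10 µL of substrate. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA, at 30°C for three hours and overnight. In watermelon, calcium favours the processing dimer over the broadly proteolytic monomer.
4. Run buffer-only and mutant controls beside mature size markers. If you can obtain plant-derived dimer, use it to confirm that the substrates are cleavable and to set thresholds.
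5. Separately incubate enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Digestion indicates general proteolysis.

Claim specific processing only if both new substrates give discrete mature-sized bands absent from the negative controls. Weaker processing with chelators adds support. A batch that cuts only malate dehydrogenase fails.

All your bacterial batches may fail, even with calcium and calmodulin, perhaps because folding is incomplete. That would not mean moss lacks the function. Keep the standard, and express the moss protein, with its peroxisomal targeting signal intact, in a deg15 knockout plant. Immunoblot for precursor and mature thiolase and malate dehydrogenase, both of which depend on DEG15 in vivo. Use the host's full-length DEG15 as a positive control, and confirm that any inactive construct accumulates as protein.

The evidence for this assay is limited, and these conditions are not proven to support native processing, so the plant-derived control is worth the effort.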